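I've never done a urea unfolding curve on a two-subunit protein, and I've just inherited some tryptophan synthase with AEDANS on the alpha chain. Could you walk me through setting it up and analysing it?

I'd run an equilibrium titration, following AEDANS for alpha and tryptophan for beta, since the E. coli and Salmonella alpha chains lack tryptophan. The enzyme is an α2β2 tetramer, so expect several transitions.

1. Make fresh 10 M urea in 50 mM potassium phosphate, pH 7.8, with 1 mM DTT and 0.2 mM EDTA. Check its concentration by refractive index.
2. Prepare about 30 samples from 0 to 8 M at 1 µM protein, plus blanks. Keep PLP constant because it stabilises beta.
3. Equilibrate overnight at 25°C in the dark. Reread a few later to confirm they've settled.
4. Excite AEDANS at 336 nm and scan 420 to 600 nm. For tryptophan, excite at 295 nm and scan 310 to 400 nm, remembering that it also transfers energy to AEDANS and PLP.
5. Dilute unfolded protein back to check reversibility.
6. Repeat at fivefold higher protein. A midpoint that rises implicates dissociation.

Plot blank-subtracted intensity at a fixed wavelength against urea, since peak position isn't linear in fraction unfolded. Fit with sloping baselines and ΔG = ΔG(water) − m[urea], including protein concentration for dissociation steps. If refolding fails, report only apparent midpoints.

If possible, practise on labelled alpha alone. It has its own unfolding intermediate, easily mistaken for dissociation. Also compare the spectra of free and bound alpha without urea to see what release should look like. The free chain gives the dye its own environment, so release could shift emission blue, red or not at all, and direction alone won't identify a step. CD at 222 nm helps distinguish local dye changes from global unfolding.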